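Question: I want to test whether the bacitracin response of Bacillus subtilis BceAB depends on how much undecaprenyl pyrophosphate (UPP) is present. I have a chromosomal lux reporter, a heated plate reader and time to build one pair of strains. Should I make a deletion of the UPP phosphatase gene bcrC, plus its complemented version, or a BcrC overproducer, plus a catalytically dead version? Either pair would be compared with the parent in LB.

Best answer: Ask what else could produce each predicted result. Your second option predicts less signal, which is also what you get whenever an intervention makes cells generally less responsive. A dead enzyme cannot separate those explanations, since catalysis itself might upset the wider pathway.

Overproduced BcrC can remove half or more of the BceAB output while leaving growth, viability and sensitivity to the inducing drug unchanged. Responses to unrelated targets can fall alongside it. The reason is unknown, and not every lab sees the same thing, so check before trusting any such drop. You could otherwise get a tidy result, abolished by the dead enzyme, that says nothing about UPP.

Build the deletion pair. More target should let less drug form the same amount of complex, so the evidence to seek is a lower half-maximal dose (EC50). The shift can be around a hundredfold, so extend your dilutions well downward, keep the top doses subinhibitory for each strain, and include zero. Read light per OD at about 30 minutes, inspect the plateaus, then normalize and fit. Do likewise in the same strains with mersacidin, which activates BceAB through lipid II. UPP dependence is supported if only bacitracin shifts and complementation reverses it.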